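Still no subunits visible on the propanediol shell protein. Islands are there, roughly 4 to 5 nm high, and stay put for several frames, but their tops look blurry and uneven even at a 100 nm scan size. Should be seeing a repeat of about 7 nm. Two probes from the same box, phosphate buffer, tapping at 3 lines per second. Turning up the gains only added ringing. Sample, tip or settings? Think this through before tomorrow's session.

I'd suspect settings first, particularly tapping force, which extra gain can't fix. Islands can stay put while their tops deform.

1. Start with about 1 nm free amplitude, a setpoint above 90% and 512 pixels, with gains just below ringing.
2. Compare successive frames. Changing bumps suggest loose protein, so rinse well. Fixed bumps suggest disorder or a second layer, so deposit less protein for longer. Try 20 mM MES, pH 6, with 100 mM KCl and 10 mM MgCl2, omitting phosphate, which can precipitate magnesium.
3. If it's still blurry after 20 minutes, image purple membrane with the same probe. Missing its 6.2 nm lattice implicates the tip or setup, so try another box. Clear trimers implicate your sample, so check its order by negative-stain EM.

If it's His-tagged, the sheets may be loosely tethered and curved, blurring subunits. If you only need the lattice, try cleaved protein with magnesium and higher loading, which may flatten them.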